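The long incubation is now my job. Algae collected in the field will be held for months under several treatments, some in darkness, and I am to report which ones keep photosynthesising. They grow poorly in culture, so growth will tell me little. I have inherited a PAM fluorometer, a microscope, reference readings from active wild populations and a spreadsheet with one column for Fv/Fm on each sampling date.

Dark-adapted Fv/Fm can stay near 0.5, an ordinary value in the wild, after photosystem II electron transport has fallen below detection. It reflects the potential of whatever still fluoresces and never asks the cells to work in continuous light. That column could thus look reassuring in every replicate while the activity I am meant to track disappears. I need a rapid light curve beside every entry, beginning on day zero and weekly at first, since the two can part within weeks. Little is known about how commonly that happens across algae, so my paired readings will have to tell me.

I will always dark-adapt for the same time, at least five minutes, and take (Fm − Fo)/Fm. The same sample then gets nine rising light levels of 20 seconds each. Heavily pigmented cells may need about 3,500 µmol photons m⁻² s⁻¹ at the top, but I will set the range by what saturates my fresh material.

For each irradiance E, I need Y = (Fm′ − F)/Fm′, where F is fluorescence in the light and Fm′ is its peak during the pulse. Then rETR = 0.5 × Y × E, taking light to be split evenly between the photosystems. Responsive samples get fitted to rETR = E/(aE² + bE + c), and I will track rETRmax = 1/(b + 2√(ac)) against day zero. Unresponsive ones get logged as undetectable, once a filtered blank and active algae have cleared the instrument.

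At the microscope I will tally cells with and without pigment and watch for collapsed cells and chytrids, remembering that coloured cells may lack transport too.

Only measurable transport earns the word "active", and only those dates enter my treatment comparisons of photophysiology. If I miss a curve, I can claim detectable variable fluorescence and nothing further. Nor will I equate a flat curve with death. Telling that from dormancy takes a return to favourable conditions and a week or more of repeated curves.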